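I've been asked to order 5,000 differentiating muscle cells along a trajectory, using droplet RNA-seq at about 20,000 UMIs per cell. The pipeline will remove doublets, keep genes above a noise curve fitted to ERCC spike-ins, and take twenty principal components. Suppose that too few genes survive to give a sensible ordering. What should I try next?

Most people would blame shallow sequencing, but 20,000 UMIs is ample for this job.

I'm more interested in the step where a reference speaks for something unlike itself, because its quirks then get attributed to the sample. An antibody assay can recover a much smaller share of egg allergen at trace levels in baked food, so correcting with a concentrated reference understates the content. The reason is unknown.

My reference is synthetic RNA, which can be noisier than cellular RNA, also without explanation. The filter could be discarding genes that track differentiation, and I might mistake that for cells failing to differentiate.

So I'd replace the baseline first. Endogenous technical noise can be nearly Poisson once each droplet's total is accounted for. I'll remove spike-ins and recompute totals N for the n cells. From each gene's counts k, I'll get M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Not every lab sees this behaviour, so I'll check for V/M near one in droplets of homogeneous RNA. Then I'll rebuild the trajectory from genes whose ratios exceed a cutoff set by Poisson simulations.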